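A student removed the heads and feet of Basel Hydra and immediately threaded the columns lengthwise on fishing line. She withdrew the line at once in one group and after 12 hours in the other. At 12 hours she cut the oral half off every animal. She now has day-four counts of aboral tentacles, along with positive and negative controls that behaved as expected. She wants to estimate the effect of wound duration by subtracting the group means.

These are Basel animals whose oral halves were removed, and that settles how the counts can be read.

An aboral tentacle requires a wound signal, a strain able to act on it, and relief from oral inhibition. Write the expected count as p × m, where p is the probability of responding and m is the mean count among responders.

Basel, 105 and AEP all supply the Wnt signal, but in AEP p is near zero after transverse wounds, and presumably after lengthwise ones, although that needs testing beside Basel. A retained regenerating oral end also pushes p toward zero. In either case both means collapse, and their difference hides any effect of duration.

Neither condition applies here, and both groups received the same second cut. Each sample mean estimates its group's p × m, so the ordinary estimate stands:

Effect = mean count after 12 hours − mean count after immediate withdrawal.

She should include the zeros and report the standard error, √(s₁²/n₁ + s₂²/n₂), using each group's variance s² and size n.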